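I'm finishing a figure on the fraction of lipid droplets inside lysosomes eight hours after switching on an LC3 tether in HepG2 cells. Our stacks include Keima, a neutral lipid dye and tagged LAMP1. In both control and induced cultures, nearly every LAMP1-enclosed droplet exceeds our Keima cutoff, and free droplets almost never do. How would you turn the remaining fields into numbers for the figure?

Keima reports acidity, so it counts lysosomal droplets reliably when their surroundings are acidic enough. Heavy lipid delivery can undermine that, but your enclosed droplets cross the cutoff in both conditions. Simple thresholding is therefore adequate.

Segment on the summed Keima channels, subtract background and calculate I560/I440. Apply your existing cutoff throughout, and divide positive droplets by total droplets in each cell. Summarize by independent experiment and plot the values as the fraction residing in lysosomes at eight hours. No sensitivity correction is needed.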